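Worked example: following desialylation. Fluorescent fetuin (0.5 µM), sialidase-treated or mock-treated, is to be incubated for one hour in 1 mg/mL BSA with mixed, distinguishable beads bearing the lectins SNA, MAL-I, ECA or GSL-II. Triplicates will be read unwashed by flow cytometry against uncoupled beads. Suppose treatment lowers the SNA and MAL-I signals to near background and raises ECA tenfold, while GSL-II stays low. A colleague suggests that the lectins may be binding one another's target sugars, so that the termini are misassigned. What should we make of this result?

I first ask what sialidase ought to do to fetuin. Its N-glycans carry α2,6- and α2,3-linked sialic acid on Galβ1,4GlcNAc, recognised by SNA and MAL-I respectively. Removing those caps exposes the galactose that ECA prefers. GSL-II needs terminal GlcNAc, which remains covered.

Lectin specificities are imperfect, so could cross-binding produce this pattern? To misassign the termini, it would have to supply much of the signal. If SNA or MAL-I were mainly binding galactose, their signals would persist or rise after treatment, yet both fall to near background. If ECA bound sialylated chains well, it would already be bright with the mock sample and would hardly rise tenfold. GSL-II stays low with both forms, so it is not appreciably reporting either terminus.

The result is less informative about SNA and MAL-I confusing the two linkages, because both disappear together. That assignment rests on their established preferences, but these are strong, and immobilising the lectins on separate beads in one tube gives me no reason to expect them to change.

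I also consider whether the beads compete for fetuin. At 0.5 µM, a nominal 100 µL holds about 3 × 10^13 molecules, against roughly 10^10 to 10^11 sites on a typical bead mixture. Depletion is negligible, so each population responds independently.

I would take the result at face value. Treatment removed most of the detectable α2,6- and α2,3-linked sialic acid and exposed terminal galactose, without detectable further trimming to GlcNAc. Cross-binding does not plausibly explain it.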